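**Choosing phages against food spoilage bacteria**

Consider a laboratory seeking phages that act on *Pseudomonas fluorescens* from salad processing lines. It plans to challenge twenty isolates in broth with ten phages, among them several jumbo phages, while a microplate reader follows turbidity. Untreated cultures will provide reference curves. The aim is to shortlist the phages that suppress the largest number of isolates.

The natural first choice is the conventional virulence index, which compares curve areas until the untreated culture reaches stationary phase. Any later lysis goes uncounted. Certain related jumbo phages of *P. aeruginosa* are known to lyse that late and consequently score very low. The same behaviour is not established for *P. fluorescens*, so it should be checked before candidates are eliminated.

Collect triplicate 24-hour curves at about 0.1 phage per cell, making sure that they extend past the control's plateau. For each pair, divide the treated area by the untreated area at both the plateau and the final reading. A ratio under 0.8 is a workable starting criterion for sensitivity. Express speed separately, as the moment the accumulating ratio first meets that criterion.

This comparison detects delayed suppression without showing that the phage multiplied. Serial dilutions should therefore be spotted for single plaques on 0.5% top agar, reduced to 0.3% for jumbo phages. Isolates that respond only in broth remain unconfirmed hosts.

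Retain the short window for pairs whose calls agree. If some pairs consistently qualify only at 24 hours, build the shortlist from the full curves.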